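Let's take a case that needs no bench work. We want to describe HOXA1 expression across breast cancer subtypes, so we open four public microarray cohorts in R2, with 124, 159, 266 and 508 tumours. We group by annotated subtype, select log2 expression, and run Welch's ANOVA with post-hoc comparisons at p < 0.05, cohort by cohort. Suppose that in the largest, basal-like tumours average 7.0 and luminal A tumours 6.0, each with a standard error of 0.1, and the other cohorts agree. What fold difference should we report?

I start with the scale. The means are in log2 units, so their difference of 1.0 corresponds to a ratio of two. Dividing 7.0 by 6.0 would give a number with no useful meaning. The groups are independent, so the standard error of the difference is about 0.14, giving an approximate 95% interval of 0.72 to 1.28 log2 units, or 1.65 to 2.4-fold.

Could the conclusion depend on the log transformation? On a linear scale, a few tumours with very high HOXA1 would carry more weight, shifting the means and inflating the variances. That could matter for a borderline result, but this difference is about seven standard errors, and the other cohorts agree. For the ordering to reverse on a linear scale, luminal A tumours would need a much heavier upper tail than basal-like ones, and nothing here suggests that. The log scale is also the appropriate one for array intensities, whose variation is largely multiplicative, while Welch's test allows for unequal variances. The transformation simply means that I am estimating a ratio of geometric means, and should label it accordingly.

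I would report that HOXA1 expression, as measured by microarray, is about twofold higher in basal-like than in luminal A tumours in the 508-tumour cohort (ratio of geometric means 2.0, approximate 95% confidence interval 1.65 to 2.4). I would give the other three cohorts' estimates alongside it as supporting evidence.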